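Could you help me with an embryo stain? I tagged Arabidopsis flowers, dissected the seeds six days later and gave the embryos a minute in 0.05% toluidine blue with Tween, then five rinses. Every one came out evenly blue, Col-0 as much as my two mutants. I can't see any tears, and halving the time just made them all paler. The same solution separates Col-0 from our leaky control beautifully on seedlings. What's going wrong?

Most likely your embryos are too young for this assay. Six days after flowering they are usually around the heart to torpedo stage, depending on temperature. The cuticle looks continuous by heart stage, but wild type only begins excluding dye around mid torpedo and keeps tightening afterwards. That fits the even colour, as dissection wounds usually give sharp patches. It also explains why a shorter dip made everything paler without separating the genotypes. You haven't learned anything against your mutants yet.

Next time, run Col-0 and your leaky control at about 8, 10, 12 and 14 days, with 15 to 20 embryos per age, keeping the one-minute stain. You can get the series in one sitting by taking successive siliques down a stem. I'd expect Col-0 staining to fall away by the time the embryos are green and fill the seed. Use that stage, before they start drying, and match the mutants by shape and size, since a merely delayed embryo can look leaky.

If older Col-0 still turns blue, the embryos may be drying out or being osmotically shocked, which can injure the whole surface without visible tears. Dissect in half-strength MS with a few percent sucrose, keep them submerged and stain straight away. Move them with a wide-bore pipette, or put them in a small mesh basket so that all five rinses are gentle and equally timed. Check the Tween too, although fully expanded embryos should tolerate 0.4% Tween 20 for a minute. Split one batch between your usual solution and dye without detergent, including the leaky control in both.

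If no stage separates the controls, make sure your leaky control is one that leaks as an embryo, such as gso1 gso2. You can also test your mutants as four-day dark-grown seedlings, but only as supporting evidence, since seedlings can leak even when the embryo's barrier was sound. Should you need an answer at six days specifically, examine cuticle continuity by electron microscopy or with auramine O on a confocal, bearing in mind that a continuous cuticle can still be permeable.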